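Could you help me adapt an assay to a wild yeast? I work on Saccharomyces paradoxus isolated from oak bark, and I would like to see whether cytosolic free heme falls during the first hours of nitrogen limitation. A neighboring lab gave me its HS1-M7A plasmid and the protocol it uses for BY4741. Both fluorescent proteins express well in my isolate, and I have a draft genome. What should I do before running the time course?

Most people would copy the protocol and expect M7A to start 20-50% occupied. That expectation comes from the damaged HAP1 gene in S288C derivatives, including BY4741. In S. cerevisiae with working Hap1, healthy cells have far less free heme. M7A is then usually nearly empty, while the high-affinity HS1 sits around 70%. If your isolate behaves similarly, M7A could give a flat time course despite real depletion.

First, inspect HAP1 in your assembly. If it is intact, make HS1 your provisional choice and request that plasmid.

Next, calibrate both sensors in the isolate itself. Take the eGFP/mKATE2 ratio of heme-depleted cells as R_empty and that of permeabilized cells saturated with hemin as R_full. For any sample ratio R, occupancy equals (R − R_empty)/(R_full − R_empty).

Then read unstarved replicates and keep the sensor whose room to fall most clearly exceeds their scatter. This pilot is essential, because the S. cerevisiae figures are approximate and may not transfer to your species or medium. If M7A is empty but HS1 is well loaded, proceed with HS1, and assay total heme separately before calling the isolate deficient.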